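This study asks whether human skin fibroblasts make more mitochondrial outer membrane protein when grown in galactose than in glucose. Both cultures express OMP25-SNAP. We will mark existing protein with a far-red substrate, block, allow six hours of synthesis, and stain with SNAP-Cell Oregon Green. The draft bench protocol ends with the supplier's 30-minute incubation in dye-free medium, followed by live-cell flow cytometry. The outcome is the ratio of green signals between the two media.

Green fluorescence arises from protein made since the block, less whatever has been cleared before acquisition. During a warm washout, mitophagy can carry labeled protein into lysosomes, where it is digested or its dye is quenched. If one medium speeds this process, synthesis in that medium will be understated despite matched timing.

Such loss is known for this reporter in activated mouse CD8+ T cells and may not apply to fibroblasts, so a time course will come first. We will wash labeled suspensions three times at 4°C and read one portion immediately. Others will return to 37°C with 20 nM bafilomycin A or vehicle for 30, 60 and 120 minutes. Specific signal, S(t), will be the median minus the time-matched tag-negative median, and retention will be S(t)/S(0).

If specific signal holds steady in both media, we will keep the supplier's washout. If it declines, S(0) becomes the outcome, provided it clearly exceeds freshly blocked and tag-negative controls. Loss that bafilomycin reduces will be reported separately as clearance.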